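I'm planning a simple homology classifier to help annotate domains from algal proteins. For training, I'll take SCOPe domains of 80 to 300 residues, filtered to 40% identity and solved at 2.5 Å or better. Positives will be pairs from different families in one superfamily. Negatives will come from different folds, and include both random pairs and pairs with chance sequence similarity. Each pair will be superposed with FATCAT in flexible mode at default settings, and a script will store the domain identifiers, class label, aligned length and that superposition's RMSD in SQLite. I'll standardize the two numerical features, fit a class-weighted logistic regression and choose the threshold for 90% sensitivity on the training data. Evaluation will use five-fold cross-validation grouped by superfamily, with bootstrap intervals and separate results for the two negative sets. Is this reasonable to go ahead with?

The main risk is that RMSD will mean different things in your two classes. Flexible FATCAT can introduce twists, splitting a structure into blocks that are superposed separately, and the final RMSD reflects those adjustments. A homologous pair may align over 120 residues at 3 Å as one rigid body, while an unrelated pair reaches similar numbers through four twists that bring its helices into place. Identical settings therefore do not give each pair the same amount of fitting, and your database discards the information that would distinguish them.

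Twists carry a penalty, so they are not added freely, but pairs that fit poorly as rigid bodies have the most to gain. I expect this to pull negatives toward positives on both features, although I cannot say how far. A threshold set for 90% sensitivity could then admit many unrelated pairs. Cross-validation would show the poor specificity without revealing its avoidable cause.

Other concerns look smaller. Negative pairs involve two superfamilies, which complicates grouping, but a logistic regression with so few coefficients has little capacity to memorize domains. Choosing the threshold on training data is fine when it is done within each fold and assessed on the held-out pairs. Aligned length depends on domain size, but the common size limits restrain that effect, and the shared resolution cutoff makes coordinate quality an unlikely shortcut. Reporting the two negative sets separately will keep easy cases from hiding failures on harder ones.

Change the script before running the full set so that it also stores the number of twists and the RMSD from a single rigid superposition of the same aligned residues, using the original coordinates. Include both as features alongside your existing two. This needs no second alignment search, preserves flexible matching for homologs with real hinges, and lets the rest of your plan proceed as written.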